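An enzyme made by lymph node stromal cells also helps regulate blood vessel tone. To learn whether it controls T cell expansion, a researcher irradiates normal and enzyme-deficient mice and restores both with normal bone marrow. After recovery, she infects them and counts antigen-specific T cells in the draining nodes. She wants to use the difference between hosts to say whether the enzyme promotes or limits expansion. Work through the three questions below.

**1. How does a node come to contain the cells she counts?**

Specific precursors arrive from the blood, and inflammation traps them along with many other lymphocytes, making the node swell. They then divide, die or leave. With iNOS, irradiation and host deficiency together can disrupt trapping, even though unirradiated knockouts swell normally. A simple comparison of hosts can then make a brake on expansion look like a requirement for it. This rests on little evidence, and impaired vasodilation is only a proposed cause, so she must check her own enzyme.

**2. What should she do before comparing specific counts?**

She needs infected and uninfected mice for each chimera type and each unirradiated genotype. Ideally, both hosts also receive deficient marrow, with deficient-into-deficient animals testing whether the original phenotype survives the procedure. After piloting the timing, she harvests a fixed set of nodes before effectors depart, and examines blood and spleen later. She records total cells, bystander lymphocytes, and specific cell number and frequency.

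The decisive calculation is made separately for every group:

Swelling = infected geometric mean cellularity ÷ uninfected geometric mean cellularity.

She repeats it for bystanders and compares groups using the group-by-infection interaction on log counts, with confidence intervals. A value close to one, when controls enlarge, signals failed trapping.

**3. What may she conclude?**

If trapping is comparable, an increase in deficient hosts that matches intact knockouts supports suppression by radioresistant cells, including possibly some leukocytes. The match matters because chimeras can swell normally and still respond differently from intact mice.

If trapping fails, the stromal role is unresolved. Low counts do not establish poor proliferation, equal counts may hide opposing effects, and frequencies still reflect unequal priming. She could try stromal conditional deletion without irradiation. Alternatively, she could culture each kind of stroma with fixed numbers of T cells and dendritic cells, which removes recruitment but may exaggerate suppression.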